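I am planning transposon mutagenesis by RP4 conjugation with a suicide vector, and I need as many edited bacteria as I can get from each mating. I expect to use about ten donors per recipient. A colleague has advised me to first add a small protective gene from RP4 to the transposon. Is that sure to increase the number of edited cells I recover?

Yes, for mariner in E. coli at that ratio, you can expect a large gain, roughly thirtyfold. The gene is trbK, which blocks repeated mating. Without it, the donors' transfer machinery greatly reduces colony-forming recipients, probably by killing them, and more donors can mean fewer edits.

The benefit is established up to 10:1 for mariner in one strain each of E. coli, Klebsiella michiganensis and Lysobacter, and for VchCAST in E. coli. Sometimes it only prevents yield from dropping as donors increase. It may not protect recipients whose restriction or CRISPR systems destroy incoming DNA.

Keep trbK within the transposon ends, and give it the BBa_J23108 promoter and a ribosome-binding site designed for 50,000 units in the De Novo DNA calculator. Mate on LB agar at 30°C for 5 hours, or 18 for Lysobacter. Counterselect donors and count edited cells per mating, as their fraction can fall while their number rises.

For another host, compare both vectors at 1:1 and 10:1 alongside a donor-free control, fixing recipient input and time and counting total and edited recipients. Adopt trbK wherever it raises yield.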